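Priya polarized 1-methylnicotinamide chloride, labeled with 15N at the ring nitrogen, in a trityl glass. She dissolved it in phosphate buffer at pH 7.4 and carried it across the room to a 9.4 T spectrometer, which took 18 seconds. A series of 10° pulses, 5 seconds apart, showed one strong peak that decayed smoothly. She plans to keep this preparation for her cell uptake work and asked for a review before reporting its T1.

Most people would keep the physiological buffer, fit an exponential and correct for the pulses. That is right for Priya's sample.

A different solvent is needed when ring-labeled nicotinamide itself crosses low field. At neutral pH it loses nearly all its polarization, probably through proton exchange at the exposed nitrogen. Its lifetime improves far above its pKa of 3.35, and ordinary water at pH 12–13 preserves the signal without a protective additive or transfer magnet. D2O fails at neutral pH and does worse than water in base. Results vary between laboratories, so anyone using that compound should check survival across pH.

Priya's ring nitrogen carries a methyl group, however, so it has no site for that exchange, and her compound survives neutral transfer. She should stay at pH 7.4, fit the peak integrals to obtain T1obs, and apply 1/T1 = 1/T1obs + ln(cos α)/TR. With her settings, this subtracts about 0.0031 per second from the observed rate. A repeat dissolution will show how reproducible the value is.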